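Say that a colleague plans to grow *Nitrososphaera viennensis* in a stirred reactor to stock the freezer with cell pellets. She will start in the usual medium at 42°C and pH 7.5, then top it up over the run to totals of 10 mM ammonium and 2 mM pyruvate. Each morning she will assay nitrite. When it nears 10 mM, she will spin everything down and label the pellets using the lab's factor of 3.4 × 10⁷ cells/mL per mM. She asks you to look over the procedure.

The labels would overstate what is in the tubes. With these additions, cell numbers level off near 2 × 10⁸ per mL from about 6 mM nitrite, while ammonia oxidation carries on. Her morning readings would look healthy, yet the pellets could hold roughly 40% fewer cells than she writes on them.

The most important change is to measure cells alongside nitrite, especially late in the run. She can extract DNA from a known volume, calibrate it against 16S qPCR, and divide the DNA per mL by about 3.4 fg per cell.

She should also supply 1 mol of pyruvate per 2 mol of ammonium, counting every top-up, which makes 5 mM in total. That ratio works in routine batch and continuous culture, although nobody has shown that a lack of pyruvate causes the stall. The reactor should be gassed with air containing 0.5% CO₂.

If cells level off while nitrite climbs, she should proceed as follows.

1. Split some culture into replicate tubes containing ammonium. Leave one set untreated, restore pyruvate to 1:2 in another if it is below that, and give a third trace elements plus iron.
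2. Follow cells and nitrite for several days, and scale up whichever addition restores growth.
3. If the untreated tubes grow too, examine the reactor conditions.
4. If nothing grows, try both additions together, and then fresh medium.

If she cannot run the tubes, she should make sure total added pyruvate is 5 mM and begin continuous feeding with fresh medium containing 10 mM ammonium and 5 mM pyruvate. The rate should be about 0.005 per hour, or 5 mL per litre of culture each hour.

She should label the pellets from her last measured cell density, or use 2 × 10⁸ cells per mL harvested if she has no count.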